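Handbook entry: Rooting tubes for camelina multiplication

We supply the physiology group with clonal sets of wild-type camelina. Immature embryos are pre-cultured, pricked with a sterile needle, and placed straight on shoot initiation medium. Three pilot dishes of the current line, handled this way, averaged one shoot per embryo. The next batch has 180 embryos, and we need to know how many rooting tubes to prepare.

These embryos go from needle to medium without meeting Agrobacterium.

1. Confirm that pilot and batch share the same treatment. A pricked-only pilot can underestimate yield when the real batch is also inoculated, because that combination can stimulate shoots in camelina embryos. This batch has no inoculation, so the pilot applies directly.
2. Multiply 180 embryos by one shoot each, and plan 180 tubes plus the usual spares, since each shoot needs its own tube.
3. Recount during elongation before pouring the medium, because batches vary.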